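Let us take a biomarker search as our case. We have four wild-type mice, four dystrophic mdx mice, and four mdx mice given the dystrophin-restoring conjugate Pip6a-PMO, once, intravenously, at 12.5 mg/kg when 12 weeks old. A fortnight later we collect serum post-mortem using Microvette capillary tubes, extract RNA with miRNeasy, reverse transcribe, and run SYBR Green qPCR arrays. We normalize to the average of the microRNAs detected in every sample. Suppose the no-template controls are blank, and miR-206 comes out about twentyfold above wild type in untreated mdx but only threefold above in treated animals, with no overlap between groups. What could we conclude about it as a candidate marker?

I start with whether the pattern makes biological sense. miR-206 is enriched in skeletal muscle, particularly regenerating fibres, so damaged mdx muscle should release plenty of it. A fortnight is long enough for an effective exon-skipping conjugate to restore some dystrophin and reduce that damage. The fall from twentyfold to threefold is nearly sevenfold, or about 2.7 cycles.

Could the normalization have produced it? The average includes other muscle microRNAs that rise with disease, and blood-cell microRNAs that rise with haemolysis. But to explain the treatment effect, that whole average would need to shift nearly sevenfold, specifically in treated animals. A handful of muscle species among many would move it only slightly, and would tend to shrink the differences. Haemolysis on the necessary scale should be obvious from the serum colour and miR-451, so I doubt this explanation.

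I also wonder about post-mortem collection, since cutting through muscle can contaminate blood with muscle RNA. With the same procedure in every group, though, I would expect scatter, and it would be hard to get three cleanly separated groups in the predicted order that way.

Finally, could the conjugate lower the reading without helping the muscle? Its sequence targets dystrophin pre-mRNA, and little should remain in serum after two weeks, so direct interference with the assay is implausible. The result does not itself measure dystrophin, however, and serum miR-206 probably reflects both leakage and regeneration.

I would conclude that miR-206 is a good candidate serum marker of dystrophic muscle pathology and of response to treatment, showing substantial but incomplete correction at this dose and time. I would take it forward with a targeted assay in a new cohort, relating it to muscle dystrophin and histology across doses and times, to learn whether it also tracks the degree of rescue.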